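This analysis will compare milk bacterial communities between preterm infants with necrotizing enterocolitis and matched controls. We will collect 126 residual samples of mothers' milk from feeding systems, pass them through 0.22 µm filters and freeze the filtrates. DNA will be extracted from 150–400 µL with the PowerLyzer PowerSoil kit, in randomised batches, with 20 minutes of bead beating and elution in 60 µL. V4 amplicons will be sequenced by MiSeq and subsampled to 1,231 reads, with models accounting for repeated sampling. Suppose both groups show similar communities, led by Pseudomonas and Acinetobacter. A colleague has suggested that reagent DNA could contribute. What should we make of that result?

Let's follow the bacteria through the procedure. We start with milk, pass it through a 0.22 µm filter and keep what comes out. That is a sterilising filter, and most bacteria are roughly 0.5–1 µm across or larger, so nearly all the cells stay on the membrane, along with those attached to fat globules and debris. Our filtrate holds some free DNA and vesicles, but bead beating cannot recover cells we have already discarded.

Now we can size up our colleague's concern. Reagent DNA dominates only when it rivals the sample's template. Unfiltered milk at roughly a thousand to a million cells per mL would give us hundreds to hundreds of thousands of cells per extraction, often enough to outweigh the kit. If filtration leaves, for illustration, 1% of that DNA, we have a few to a few thousand genomes in 60 µL, and only a fraction enters each PCR. Many samples would then be at or below ordinary reagent background.

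Pseudomonas and Acinetobacter fit that explanation, as both are common reagent contaminants. They also grow in stored milk and feeding equipment, so their names alone cannot prove contamination, and some reads could be free DNA from those sources. Randomising batches spreads the background evenly across cases and controls, which makes the groups look alike, and subsampling to 1,231 reads does nothing to remove it.

So we should not conclude that the two groups received similar milk communities. The profiles most likely reflect reagent background plus residual cell-free DNA, because filtration removed the community we meant to compare. We should extract unfiltered milk or its pellet, or the membranes if filtration has already happened and they were kept. Alongside, we should run filter and extraction blanks, and use 16S qPCR on a few split samples to measure the loss. If only filtrates remain, they cannot answer the original question.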